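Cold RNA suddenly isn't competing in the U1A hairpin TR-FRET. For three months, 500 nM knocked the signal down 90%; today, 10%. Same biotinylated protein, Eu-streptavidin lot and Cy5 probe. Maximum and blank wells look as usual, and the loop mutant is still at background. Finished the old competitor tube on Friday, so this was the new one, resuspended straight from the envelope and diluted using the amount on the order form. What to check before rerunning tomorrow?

My bet is that the new tube contains much less RNA than you calculated. The order form usually gives the synthesis scale, and the delivered yield can be a small fraction of that, especially after purification. Your normal controls say the rest of the assay is fine.

Compare the nmol on the tube or spec sheet with the figure you used, then measure A260 and calculate the concentration with the supplier's extinction coefficient. Going from 90% to 10% competition suggests something like 50- to 100-fold less active competitor, so a twofold discrepancy wouldn't be the whole story.

- If A260 is low and matches the delivered yield, relabel the stock and remake the dilutions. Check for a unit slip while you're there.
- If it's well below the delivered yield too, the pellet may be undissolved or have shifted into the cap in transit. Vortex, warm briefly to about 50 °C, spin and measure again. If nothing comes back, it was probably lost on opening, so spin the replacement first.
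- If the concentration is right, compare the old and new spec sheets. Look for DNA ordered instead of RNA, the mutant loop, a missing stem, or RNA shipped with its 2′ protecting groups still on.
- If all that matches, refold it, since concentrated hairpins can form duplexes. Heat a few µM in low-salt, magnesium-free buffer at 90 to 95 °C for two minutes, then put it on ice.

Tomorrow, before committing any samples, run a threefold dilution series from about 2 µM, adding competitor before the probe. You're back in business if 500 nM again removes about 90%. Any leftover dilution of the old competitor would make an ideal comparison.

Should it still fail, check it on a denaturing gel, because degraded RNA still absorbs at 260 nm, and ask the supplier for the mass spectrum and a replacement. Your loop mutant wells can serve as the low control meanwhile.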